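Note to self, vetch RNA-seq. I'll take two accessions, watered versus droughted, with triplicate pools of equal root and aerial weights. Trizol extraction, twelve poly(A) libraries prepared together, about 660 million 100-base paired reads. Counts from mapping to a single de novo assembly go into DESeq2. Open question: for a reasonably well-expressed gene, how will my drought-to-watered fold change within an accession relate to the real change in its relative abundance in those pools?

If a fold change proved wrong despite tight replicates, the cause would have to be a bias that tracks treatment. Poly(A) capture, GC content, transcript length and mismatches to the assembly can all distort counts considerably. Within one accession, however, they act on the same sequence in both conditions and largely cancel in the ratio. The exception is a contig that merges differently regulated paralogues, or a gene that switches isoform, which should affect only a minority of genes.

Normalisation could also hide an error. DESeq2 measures change against the typical gene, so if drought collapsed the abundant photosynthetic transcripts, its ratios would share an offset from changes expressed strictly as fractions of all mRNA. That offset is probably modest beside a twofold response, and comparing size factors with library totals would reveal it.

Finally, equal weights of root and shoot need not contribute the same proportions of RNA after drought. This could matter for claims about regulation within an organ, but it is a real property of the pools and so creates no error in the quantity asked about.

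For a reasonably well-expressed gene, the measured fold change should therefore closely track the real change in relative abundance, in both direction and size. With tens of millions of reads per library, counting noise will be small. As a rough estimate, technical error will be 10–20%, so a true fourfold rise should read about 3.3 to 4.8, with variation among pools setting the remaining uncertainty.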